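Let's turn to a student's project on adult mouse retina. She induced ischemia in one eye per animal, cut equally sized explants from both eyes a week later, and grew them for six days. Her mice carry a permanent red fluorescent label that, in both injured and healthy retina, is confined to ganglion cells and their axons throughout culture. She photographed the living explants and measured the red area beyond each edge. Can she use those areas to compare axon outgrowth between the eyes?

An area measurement includes every structure that carries the label, so always ask what carries it. Had she stained for βIII-tubulin, we would have a concern. Ischemia sends more Müller cells and astrocytes out of an explant, and some of them make that protein. You can then get a larger stained area without a single additional axon. In that situation you co-stain for the glial marker GFAP and count only the GFAP-negative axons crossing a line at a set distance.

Now recall her label. It stays confined to ganglion cells in both conditions. Glia may well be spreading over her coverslips, but they are dark in the red channel and add nothing to her measurement.

So yes, she can go ahead with area. She should use the same exposure and threshold throughout, cover the whole circumference, and analyze coded images. Explants vary a great deal, so she should average them within each retina and compare the two eyes of each mouse. If the ischemic side has more red area, she can report greater axon outgrowth in culture.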